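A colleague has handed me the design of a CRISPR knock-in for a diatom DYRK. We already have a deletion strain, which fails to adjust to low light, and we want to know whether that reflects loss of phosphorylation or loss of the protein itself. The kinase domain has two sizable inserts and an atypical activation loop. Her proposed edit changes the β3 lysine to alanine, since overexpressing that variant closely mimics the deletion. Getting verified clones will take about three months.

This experiment only answers the question if the edited protein is present and inactive. In an unconventional DYRK, the lysine change might leave about half the activity. A knock-in could then adapt normally, and I would wrongly decide that catalysis is dispensable.

Her overexpression result does not protect me. Dominance can depend on abundance and partner binding, so a fairly active variant may mimic deletion while a dead one does nothing. Support for this comes from very little kinase diversity, but I can check our enzyme before committing three months.

I will purify wild type and a set of candidates covering the lysine, the catalytic aspartate, the activation-loop tyrosine and the atypical loop positions. Using a generic substrate that wild type accepts, I will measure replicate rates in the linear range at matched enzyme concentrations. I will subtract the mock-purification rate from every value and express each as a fraction of corrected wild type.

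The repair template will encode a stable variant with near-background activity. In the edited clones, I will confirm normal protein levels before interpreting the low-light response.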